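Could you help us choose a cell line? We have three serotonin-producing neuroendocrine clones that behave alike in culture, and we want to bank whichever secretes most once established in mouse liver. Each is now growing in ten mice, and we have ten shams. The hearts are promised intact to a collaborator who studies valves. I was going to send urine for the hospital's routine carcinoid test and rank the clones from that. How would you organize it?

I would rank them on urinary serotonin itself. The hospital measures the metabolite 5-HIAA, which can sit near baseline in mice whose tumors secrete enough to remodel the right valves. You could discard a good clone.

1. Obtain a separate 24-hour collection from every mouse, and freeze it promptly.
2. Determine unconjugated serotonin and creatinine in each.
3. Compare each clone's mean ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with the sham mean.

This approach rests on a different tumor line, and reports from other groups conflict, so pilot both markers with your clones before ranking them.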